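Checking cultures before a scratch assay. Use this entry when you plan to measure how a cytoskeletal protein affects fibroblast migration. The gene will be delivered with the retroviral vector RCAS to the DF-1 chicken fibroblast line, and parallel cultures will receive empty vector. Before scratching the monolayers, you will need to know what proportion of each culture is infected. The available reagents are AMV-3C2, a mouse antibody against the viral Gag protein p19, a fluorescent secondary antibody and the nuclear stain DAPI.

The usual approach is to count Gag-positive cells as infected, and its weakness is that in some material Gag appears without the vector. This happens in the heads of White Leghorn embryos from some certified specific pathogen free flocks, which is why work on embryos, or cells cultured from them, begins with a screen of uninjected flockmates. This assay uses DF-1, an established line that lacks that background. Gag staining is therefore suitable, with the ordinary uninfected well beside it.

1. Seed a staining well from each culture destined for the assay, and one from uninfected DF-1 cells. Sampling the actual cultures makes the count relevant to the monolayers you will scratch.

2. Fix the wells before the cells become crowded, using 4% paraformaldehyde for about 15 minutes, and rinse in phosphate-buffered saline. Well-separated cells make it easier to assign a signal to its nucleus.

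3. Permeabilize and block all wells alike. The antibody needs access to the cell interior, and blocking reduces nonspecific binding.

4. Apply AMV-3C2 at the laboratory's working dilution, wash, and add the fluorescent anti-mouse secondary with DAPI. Wash again. Staining the wells together keeps their brightness comparable.

5. Image the uninfected well first and set the positive threshold above its signal. This accounts for ordinary autofluorescence and antibody sticking. Keep the same settings for the remaining wells.

6. Choose several fields per well in the DAPI channel, so that bright Gag staining does not influence the choice. Count a few hundred cells in each well.

7. Calculate percent infected as 100 × p19-positive cells ÷ total nuclei. Record it for both the test and empty-vector cultures, since unequal coverage can distort a migration comparison.

8. Accept these percentages as the infection rates, and start the scratch assay once both cultures reach the coverage your experiment requires.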